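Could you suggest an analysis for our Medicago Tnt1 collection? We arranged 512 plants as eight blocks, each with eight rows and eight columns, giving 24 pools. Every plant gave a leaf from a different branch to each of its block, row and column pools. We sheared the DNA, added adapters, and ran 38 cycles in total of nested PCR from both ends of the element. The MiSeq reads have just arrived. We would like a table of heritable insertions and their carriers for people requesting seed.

Base the table on whether a site recurs in its block, row and column pools. The usual demands for two junctions and a heterozygote's read count would lose real alleles. After 38 cycles, a junction that amplifies 10% less per cycle yields only about 2% as much product, and each end has its own efficiency. That efficiency carries over between pools, while your separate branches keep most somatic events from recurring.

1. Confirm that each read contains Tnt1 bases beyond the primer and aligns from near the junction.
2. Put both orientations on one coordinate. For the five-base duplication, move reverse-read starts four bases left. Add the ends together, treating a second junction as optional support.
3. Retain reads with up to four equally good placements. Pick the best-supported location for each insertion and mark ties.
4. Join positions within about three bases only when they occur in the same pools, since close neighbors can be distinct insertions.
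5. Calculate normalized count = raw count × mean pool total / this pool's total.
6. Choose a low detection floor from background in unrelated pools. The abundance of other insertions should play no part.
7. Assign a site to a plant when it clears the floor in exactly one block, one row and one column. Accept even tenfold differences among them.
8. Record single-axis sites as probably somatic and sites found everywhere as ancestral. Genotype the possible carriers of sites found on only two axes or in several pools per axis.

For quality control, plot counts for each pair of axes and look for correlation. Calls should be spread evenly, and those where pools with many single-axis sites cross deserve a second look. End bias depends on the protocol, so measure yours among the assigned sites. Finally, genotype progeny for a sample that includes faint and one-ended calls, because agreement between branches only implies inheritance.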